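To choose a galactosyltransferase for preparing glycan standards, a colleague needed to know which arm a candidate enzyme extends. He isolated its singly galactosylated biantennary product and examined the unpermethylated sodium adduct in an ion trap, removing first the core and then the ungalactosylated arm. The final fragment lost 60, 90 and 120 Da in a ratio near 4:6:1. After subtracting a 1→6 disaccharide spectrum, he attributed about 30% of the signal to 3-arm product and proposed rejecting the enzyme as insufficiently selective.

Keep the enzyme under consideration, and rerun the same product with the short arm removed first and the core last. The apparent side product is just what this subtraction would create from a pure 6-arm product.

His disaccharide represents the ordinary 1→6 pattern, about 5:3.5:1. An ion formed by finally cleaving the 3-arm from the branching mannose gives about 4:6:1 instead, although its remaining linkage is still 1→6. He has counted that extra 90 Da loss as enzyme activity on the other arm. A pure 1→3 linkage would make that loss at least five times each of the other two.

In the new spectrum, divide the 90 Da intensity by the 60 Da intensity. A fall from about 1.5 to about 0.7 supports extension mainly on the 6-arm and removes his reason for rejection. A value still above roughly 0.9, without fivefold dominance, would justify suspecting both products.

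Because the route effect has been characterized on very little material, he should run a known isomer both ways too. Any claim of complete selectivity needs separate evidence, since these tolerances can hide a minor product.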